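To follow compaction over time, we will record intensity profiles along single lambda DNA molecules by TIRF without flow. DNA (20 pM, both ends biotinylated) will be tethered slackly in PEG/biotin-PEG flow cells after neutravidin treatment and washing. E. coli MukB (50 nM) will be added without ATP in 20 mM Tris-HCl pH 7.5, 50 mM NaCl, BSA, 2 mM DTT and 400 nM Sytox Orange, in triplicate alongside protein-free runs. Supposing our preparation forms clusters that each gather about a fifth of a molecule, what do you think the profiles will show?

A fifth of lambda is about 10 kb, so I first ask whether that would stand out. With anchors roughly 8 µm apart, the remaining 39 kb contributes about 2 kb per 0.4 µm resolution element. A cluster should therefore be several times brighter than its surroundings.

Does clustered DNA shine like protein-free DNA, though? MukB could exclude some Sytox, and that local error would survive normalisation. But it would have to remove most of the dye to hide the peak, which seems unlikely when much of the gathered DNA remains exposed in loops.

Height also differs, because taking up slack draws DNA closer to the glass, where TIRF excitation is stronger, and reduces motion blur. That could shift the apparent fractions, but should not erase a severalfold contrast.

I expect fairly even, fluctuating profiles without protein, and persistent, roughly diffraction-limited peaks developing with MukB. Each peak should hold roughly a fifth of the molecule's integrated signal, with the share elsewhere falling correspondingly. The anchors will stay fixed while the strand straightens, and the available slack will limit how many clusters form. I would follow each peak's area above the strand baseline as a fraction of total background-subtracted intensity, treating its conversion to kilobases as approximate.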